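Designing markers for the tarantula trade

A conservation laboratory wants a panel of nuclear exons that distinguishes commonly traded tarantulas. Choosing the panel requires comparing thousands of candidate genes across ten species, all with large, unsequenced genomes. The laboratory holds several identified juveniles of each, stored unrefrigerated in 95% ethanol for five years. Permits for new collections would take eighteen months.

The ethanol strength is what matters here. At 95%, spiders can retain usable RNA for years, probably through dehydration. Their transcriptomes can recover about 90% of BUSCO genes and thousands of shared single-copy candidates, whereas genomic reads are largely noncoding. Before seeking permits, grind blotted whole juveniles over liquid nitrogen, extract with TRIzol and glycogen, and sequence amplified cDNA from the best extracts. Assemble the reads and choose markers among the orthologs. Because individual success is uncertain, test a few first, including the oldest, and preserve vouchers.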